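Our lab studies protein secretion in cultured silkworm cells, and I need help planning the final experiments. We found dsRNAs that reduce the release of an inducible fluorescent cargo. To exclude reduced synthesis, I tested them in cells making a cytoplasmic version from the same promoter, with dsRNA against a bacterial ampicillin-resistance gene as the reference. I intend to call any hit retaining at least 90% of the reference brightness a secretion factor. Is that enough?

Measure your reference dsRNA against untreated cells and a second, unrelated dsRNA before making those calls. Even a bacterial sequence may share a short stretch with a silkworm transcript, and one such match might reduce synthesis. Hits with the same defect would then pass as secretion factors.

Choose the second control by searching both strands against the silkworm transcriptome and avoiding 19-nucleotide matches. Use equal dsRNA doses and identical induction, and record per-cell brightness on independent occasions. Calculate c, the reference signal divided by the untreated signal, with its confidence interval. Your cutoff really permits a loss of 1 − 0.9c. If c were 0.75, you would be accepting hits that had lost about a third of their expression.

Should only the original reference be dim, replace it and repeat both the brightness and secretion assays for your retained hits. Equal dimming by both controls suggests a general dsRNA response, so keep a dose-matched reference. If all three conditions agree closely, your filter stands. This concern rests on limited evidence from fly cells, so your reference may well prove sound.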